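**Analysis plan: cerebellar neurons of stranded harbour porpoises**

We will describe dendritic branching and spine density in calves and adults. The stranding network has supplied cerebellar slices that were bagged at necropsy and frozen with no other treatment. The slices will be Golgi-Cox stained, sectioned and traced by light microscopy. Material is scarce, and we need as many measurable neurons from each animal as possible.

Standard room-temperature incubation risks losing most stainable neurons, because unfixed brain digests itself after thawing. We will therefore put barely thawed 3 mm slabs into chilled stain and hold them in a dark ice-water bath for 30 days, with cold solution changes on days 1, 8, 15, 22 and 28. Analysis will emphasise proximal spines and branches, since distal dendrites may fill incompletely. The limited evidence comes from human tissue, so we will first compare neuron and spine counts in adjacent cold and room-temperature pieces from one porpoise.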